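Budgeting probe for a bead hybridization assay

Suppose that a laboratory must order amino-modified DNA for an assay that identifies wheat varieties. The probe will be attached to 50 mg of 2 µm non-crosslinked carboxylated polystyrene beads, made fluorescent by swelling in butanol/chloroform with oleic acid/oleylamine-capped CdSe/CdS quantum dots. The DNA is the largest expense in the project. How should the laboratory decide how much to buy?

The order depends on how much amine the beads can couple once the dots are in them. Swelling leaves these dots at the bead surface, and small-amine coupling drops to about a third of its former level. A figure from unloaded beads is therefore too generous. Conductometric titration is worse, because its carboxyl total goes up on loading and ends at roughly ten times the usable capacity.

The remedy is to attach a reporter to the loaded beads, release it, and measure it in solution.

1. Take 5 mg from the loaded batch intended for the assay. Activate it for 1 hour with excess EDC/sulfo-NHS in MES at pH 5.
2. React it overnight in phosphate at pH 8 with 0.2 µmol of N-APPA, an amine carrying a pyridyl disulfide.
3. Wash away free reporter, which would otherwise count as bound.
4. Cleave with 4 mM TCEP for 45 minutes, pellet the beads, and read the 2-thiopyridone in the supernatant at 343 nm.
5. Convert absorbance to amount using ε = 8,000 M⁻¹cm⁻¹. In a 1 cm cell, capacity in nmol/mg is 125AV/m, where A is absorbance, V is the release volume in mL and m is bead mass in mg.
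6. Repeat with more N-APPA to confirm saturation, since the first dose cannot register more than 40 nmol/mg.

If the saturated reading were 0.60 in 1 mL from 5 mg, capacity would be 15 nmol/mg. The 50 mg preparation would then offer 750 nmol of sites to a small amine.

How closely DNA follows a small reporter remains unsettled, so that figure sets the scale for a pilot. Couple a few probe doses to small portions of the same loaded batch, find the lowest that gives adequate hybridization signal, and scale that dose to 50 mg for the order.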